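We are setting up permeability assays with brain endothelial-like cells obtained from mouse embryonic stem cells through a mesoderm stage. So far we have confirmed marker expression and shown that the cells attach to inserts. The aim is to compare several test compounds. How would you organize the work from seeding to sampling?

These mouse monolayers take about a week to seal, with resistance more than doubling between days 3 and 7. Borrowing the two-day human iPSC schedule therefore risks measuring leaks instead of compound differences. Seed on collagen IV/fibronectin, as laminin-511 gives a much weaker barrier. Replace medium daily, keeping retinoic acid at 10 µM, and plot blank-subtracted resistance multiplied by area. Pencil in day 7 or 8, then sample when your curve flattens within days 5–10. Evidence beyond one line is lacking, so establish that curve before committing valuable compounds.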